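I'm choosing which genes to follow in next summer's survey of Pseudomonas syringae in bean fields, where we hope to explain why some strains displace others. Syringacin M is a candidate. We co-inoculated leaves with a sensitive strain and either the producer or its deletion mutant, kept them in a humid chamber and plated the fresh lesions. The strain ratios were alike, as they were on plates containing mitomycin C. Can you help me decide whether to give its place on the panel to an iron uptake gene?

Keep its place until you have put the mixed populations through drying and recovery. Both of your assays stayed wet. With no known dedicated lysis gene, syringacin M probably stays in the cells however strongly you induce it. Desiccation lets it out, and the advantage appears when growth resumes.

Start by checking your strains on discs.

1. Bring washed overnight cultures to OD600 0.01, and combine the sensitive strain in equal parts with each competitor.
2. Load 5 µL per 6 mm filter disc on King's B covered with 0.5% agar containing 1 mM CaCl₂. Allow 16 hours at 28°C.
3. Shift the discs to an empty, uncovered dish in an airtight box with saturated MgCl₂ (about 33% humidity) for 4 hours at room temperature. Reserve undried discs of both combinations.
4. Lay the discs, unwashed, on fresh calcium overlays at 28°C until 48 hours from loading.
5. Count each strain selectively, including replicates taken on either side of drying. Aim for about a hundredfold loss of producers, adjusting the drying time if needed, and check that the mutant recovers equally.

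Then repeat the leaf work. Excise lesions two days after inoculation, dry them for two days at that humidity, mist them, and hold them for two days at 100% humidity and 25°C before plating.

In both assays, score log10(sensitive CFU with mutant / sensitive CFU with producer) within each treatment, so that death from desiccation is not mistaken for antagonism. A score that turns positive after recovery argues for keeping the gene. If it stays at zero, blot cell-free washes of dried and undried discs for a tagged version of the protein before deciding.

The support for this comes from one pair of strains on discs and in detached tissue, so a positive score would justify surveying the gene without proving that it matters in the field.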